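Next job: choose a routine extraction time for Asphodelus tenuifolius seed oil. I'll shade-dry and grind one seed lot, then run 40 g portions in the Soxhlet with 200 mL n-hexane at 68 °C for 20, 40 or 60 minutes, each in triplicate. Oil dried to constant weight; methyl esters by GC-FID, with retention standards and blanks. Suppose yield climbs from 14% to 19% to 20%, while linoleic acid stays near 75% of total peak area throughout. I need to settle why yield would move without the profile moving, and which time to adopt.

I'll follow the oil from the seed onward. Shade-drying leaves the storage triglycerides largely intact, and grinding exposes some while leaving the rest inside unbroken cells. The first hexane cycles wash off the exposed oil, and later ones recover what must diffuse out. Some stays in coarse particles or in solvent held by the thimble, and much of the polar membrane lipid remains behind. Evaporation leaves the oil in the flask, and constant weight makes retained hexane an unlikely explanation for the gain. My yields correspond to 5.6, 7.6 and 8.0 g.

Next I convert an aliquot to methyl esters, leaving unsaponifiable material uncounted, and express each peak as a share of the total. That removes all information about how much oil I collected. Early and late oil come from essentially the same triglyceride pool, all readily soluble in hot hexane, so the amount can rise while the proportions hold.

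Could that normalisation hide a different late fraction? The final 0.4 g is only 5% of the oil, so even at 55% linoleic acid it would lower the total by just one point. I can't claim that it is identical, but it hardly affects the bulk product. Could linoleate be oxidising in the flask? An hour near 68 °C under solvent vapour is mild, and substantial loss would lower its share with time, which I don't see.

I read this as progressively fuller recovery of the same oil, and I'd adopt 40 minutes for routine work. It gives 95% of the 60-minute yield in two-thirds of the time, with the same linoleic share. I'd keep the grind and siphoning rate fixed, since those determine what 40 minutes achieves. If I needed total oil content, I'd run longer and re-extract the residue, because 20% is near a plateau but isn't proven exhaustive.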